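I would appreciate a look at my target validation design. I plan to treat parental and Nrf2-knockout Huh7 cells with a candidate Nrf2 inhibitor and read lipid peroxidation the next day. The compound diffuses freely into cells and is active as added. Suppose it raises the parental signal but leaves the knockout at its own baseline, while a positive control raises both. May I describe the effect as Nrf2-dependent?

Dismissing that result as a delivery artefact would waste good evidence. That worry arises with Pt(IV) nanoparticles, whose response can disappear in an antioxidant regulator knockout, probably through slower activation. Results there vary by lab, so one checks with cisplatin and measures uptake and release. Your inhibitor arrives by diffusion, already active, leaving no endocytosis or activation for the deletion to slow. Run vehicle, inhibitor and positive control in both lines, and show baselines beside fold changes. With the pattern you describe, report support for Nrf2 dependence.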